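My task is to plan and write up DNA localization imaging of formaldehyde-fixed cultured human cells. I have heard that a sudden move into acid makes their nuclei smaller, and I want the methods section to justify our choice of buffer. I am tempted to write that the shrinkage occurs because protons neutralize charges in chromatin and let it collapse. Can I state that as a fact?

The usual shortcut is to put stained cells straight into acid so that the dye flashes, trusting fixation to hold everything still. It does not hold. In water at pH 3.6, nuclear volume drops by about 40% within ten minutes, so I would underestimate distances and overestimate densities.

I can state that effect plainly, but I cannot state my explanation as fact. Why acid shrinks nuclei is unknown, and the charge idea is only my guess. My choice of buffer does not depend on it, because the same buffer is known to distort nuclei much less when it becomes acidic over hours.

That settles the bench work.

1. I will stain fixed, permeabilized, RNase-treated cells in 12 nM YOYO-1 for 45–60 minutes and rinse them.
2. I will seal them under fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Old buffer would already be acidic and defeat the purpose.
3. I will let three to five hours pass, watching a twin preparation fall below pH 4 and settle near 3.7.
4. I will record isolated flashes at 1–2 kW/cm² near 490 nm, expecting them at roughly a fifth of the original brightness.

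The preservation claim applies to HeLa at confocal resolution. For another line or absolute dimensions, I will pulse with 10 µM EdU for 12 minutes, attach a spectrally separate dye after fixation, and compare volume and focus spacing in the same nuclei in PBS and after acidification. Missing about a tenth of the foci afterward can disguise contraction.

I also should not credit the better localizations to slowness, since oxygen removal could be responsible.

I will write, "Abrupt acidification shrinks formaldehyde-fixed nuclei by an unknown mechanism, so we acidified samples gradually with glucose oxidase to reduce distortion."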